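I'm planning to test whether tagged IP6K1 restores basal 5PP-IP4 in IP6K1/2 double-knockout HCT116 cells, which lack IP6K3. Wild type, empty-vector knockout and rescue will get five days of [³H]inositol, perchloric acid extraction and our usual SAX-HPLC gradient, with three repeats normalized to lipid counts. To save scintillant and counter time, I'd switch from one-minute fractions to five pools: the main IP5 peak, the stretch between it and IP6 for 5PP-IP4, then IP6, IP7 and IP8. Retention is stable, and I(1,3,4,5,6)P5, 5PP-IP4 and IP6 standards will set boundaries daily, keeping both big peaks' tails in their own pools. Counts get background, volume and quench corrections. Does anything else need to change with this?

The pool that matters is defined as everything between two large peaks, and basal 5PP-IP4 will be a small signal within it. Drift and spillover are the obvious threats, but stable retention, daily standards and boundaries that contain both tails deal with those. Volume and quench corrections cover the larger, saltier samples, and lipid normalization handles differences in labeling.

What I can't establish from those standards is whether anything else elutes in that stretch. Five days of labeling reaches the minor inositol phosphates too, and I(1,3,4,5,6)P5 is only one of six IP5 isomers. Others can run later than the main isomer on SAX, ahead of IP6 and near 5PP-IP4. Even a small share of total IP5 could rival basal 5PP-IP4. These would be separate peaks, so keeping the big tails out would not remove them, and their synthesis needs no IP6 kinase.

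With one-minute fractions, I could see a neighboring peak persist in the knockout while the peak matching the standard disappeared. Pooling turns both into one number. The knockout could then appear to retain 5PP-IP4, and a real rescue would be compressed against that background.

Could I just subtract the empty-vector value? That works if the other isomers stay constant across all three lines, but removing or overexpressing IP6K1 may shift the surrounding metabolism. IP6K1 can also dephosphorylate IP6 to an IP5 isomer under some conditions, so even an increase on rescue would be ambiguous. Three repeats would simply reproduce any such bias. Recovery of IP7 would show that the tagged enzyme is active, without identifying the counts in this window.

I don't know how large the contamination would be in these cells, but pooling discards the information needed to find out, for a saving of relatively few vials. I would pool the main IP5 peak, IP6, IP7 and IP8 as proposed, and keep one-minute fractions from the end of the main IP5 peak to the start of IP6 in every sample, quantifying 5PP-IP4 as the peak that aligns with its standard.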